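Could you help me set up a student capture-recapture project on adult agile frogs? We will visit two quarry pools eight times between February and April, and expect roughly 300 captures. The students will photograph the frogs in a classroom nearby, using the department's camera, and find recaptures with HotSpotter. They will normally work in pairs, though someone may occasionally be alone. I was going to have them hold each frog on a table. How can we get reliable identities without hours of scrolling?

HotSpotter matches whatever detail a picture contains, including the shadows that uneven skin casts on a dry frog. It does not match those shadows on submerged frogs, which is the leading explanation for the benefit of water. Posture matters too, since leg markings are easiest to compare when the legs lie the same way.

Expect careful tabletop pictures to leave between one in twenty and one in five true matches out of first place, with the better end more plausible on a plain surface. Underwater holding leaves hardly any, so build the project around it.

1. Put shallow, clean water in an unpatterned basin.
2. Have one student take the frog by the ankles and lower it briefly under the surface, back uppermost, gently extending the hind legs. Teach every pair the same pose.
3. Have the partner take the photograph. A reasonable routine is to use a rinsed frog, shade the basin, leave the markings uncovered and aim squarely at the back with the flash off.
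4. Get the images ready for matching. You can, for instance, correct exposure for skin tone, point all heads upwards and select the body with all of the legs.
5. Collect recaptures verified by eye, and query them against roughly 300 images containing one true match apiece.
6. For k = 1, 10 and 20, work out the percentage missed: 100 × true matches ranked worse than k / true pairs queried.

A student working alone should photograph the frog swimming freely in the basin. About a fifth of those matches will miss first place, but checking at least ten candidates finds more than nine in ten.

Let step 6 set the workload for the pairs. If almost nothing is missed at k = 1, have them confirm only the first suggestion. If misses become rare only at ten or twenty, have them inspect that many.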